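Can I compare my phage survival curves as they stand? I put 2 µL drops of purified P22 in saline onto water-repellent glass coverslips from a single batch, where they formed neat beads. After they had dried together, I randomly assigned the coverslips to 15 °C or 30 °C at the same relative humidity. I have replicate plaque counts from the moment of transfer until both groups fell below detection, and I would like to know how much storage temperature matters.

The standard approach is to apply identical drops and compare their decline, and its weakness appears when the surfaces differ in wettability. A bead concentrates its dose on a small footprint, and more infectious units per wetted area means longer detectability. Geometry can then pass for a treatment effect.

That does not apply to your comparison. You used one surface, and the deposits had dried before you randomized them. Beading made them dense in both groups alike, and storage temperature could not have influenced their spreading or initial drying. You can go ahead with the data you have.

For each temperature, fit log titer against log time since transfer, leaving out time zero and letting the curve bend. Find where each fit reaches the same detection limit, then report both times and their ratio with confidence intervals. Resampling coverslips within each time point is one way to get those intervals.

Include your dose, drop volume, surface and humidity in the report, since the absolute survival times belong to those conditions.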